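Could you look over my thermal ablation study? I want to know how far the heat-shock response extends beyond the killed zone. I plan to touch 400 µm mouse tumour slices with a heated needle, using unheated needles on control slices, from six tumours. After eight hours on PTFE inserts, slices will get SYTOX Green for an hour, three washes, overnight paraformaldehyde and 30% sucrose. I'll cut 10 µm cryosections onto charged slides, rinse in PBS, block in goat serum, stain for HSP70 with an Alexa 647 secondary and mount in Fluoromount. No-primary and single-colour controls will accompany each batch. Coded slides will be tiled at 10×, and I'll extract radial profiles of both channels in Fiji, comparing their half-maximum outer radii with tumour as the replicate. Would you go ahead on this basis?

Measuring the distance between two borders requires both labels to stay where the biology put them. HSP70 is crosslinked in place by paraformaldehyde, and eight hours is a reasonable interval for its induction. Stress from slicing and culture could raise its baseline, but the unheated-needle slices will reveal that. Bleed-through is unlikely with such well-separated fluorophores, and the staining controls cover both this and secondary antibody binding to endogenous mouse immunoglobulin. Shrinkage should affect both radii similarly, modestly altering the scale without creating or removing a margin.

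The death marker is more vulnerable. SYTOX Green identifies dead cells only because intact membranes exclude it. It binds DNA reversibly, and paraformaldehyde does not reliably anchor it there. The three washes remove free dye but leave a large bound reservoir in the killed zone. Fixation then compromises the membranes of surviving cells, and freezing and sectioning expose their DNA further. During overnight fixation, sucrose infiltration, antibody incubations and storage in aqueous mountant, dye can leave dead nuclei and bind nuclei that were alive when the experiment ended.

The green profile could consequently fade, broaden or disappear into general nuclear staining. Using the half-maximum radius compensates for uniform fading, but not for redistribution. Outward spread would narrow the apparent heat-shock margin and could make surviving HSP70-positive cells look dead. Single-colour controls would undergo the same redistribution, while unheated slices contain much less dye and could look reassuringly clean, so neither would dependably expose the error.

The study should go ahead only after changing the death label, because some dye movement is likely, although its extent is hard to predict. Replace SYTOX Green with a fixable, amine-reactive green viability dye, applied in protein-free buffer and washed out before fixation, so that the label is covalently attached. As the one further precaution, confirm in a pilot with fully heat-killed slices that it labels the whole 400 µm thickness, since incomplete penetration could make dead interior tissue appear viable.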